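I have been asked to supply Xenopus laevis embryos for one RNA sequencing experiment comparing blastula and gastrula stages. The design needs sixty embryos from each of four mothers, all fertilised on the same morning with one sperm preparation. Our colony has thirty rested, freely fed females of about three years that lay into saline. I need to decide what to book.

A rested female can lay about as many eggs a week after ovulating as she did the first time. That matters when I need more eggs over a cycle or want to keep fewer frogs, because two hCG injections seven days apart, followed by the normal rest, come close to doubling her yield.

Does this job gain anything from that? All the embryos must be fertilised on one morning, and they must come from four different mothers. A clutch laid the following week could neither join that collection nor count as another mother. Sixty embryos is also a small part of an ordinary clutch, and I have plenty of rested animals. Repeating the injection would impose another procedure and a larger temporary rise in corticosterone for eggs I would discard.

I will book four females and a spare, induce each once, and fertilise their clutches separately with the shared sperm. After checking cleavage, I will collect the two stages and return the frogs to their usual three-month rest.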